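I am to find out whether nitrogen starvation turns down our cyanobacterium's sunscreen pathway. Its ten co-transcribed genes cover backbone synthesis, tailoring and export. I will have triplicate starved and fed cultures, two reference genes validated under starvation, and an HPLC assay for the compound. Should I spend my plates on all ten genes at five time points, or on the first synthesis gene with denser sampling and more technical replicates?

The usual fear is that starvation will shift the reference genes, but ours are validated for exactly this condition.

What bothers me is that the second design measures one part and draws a conclusion about the whole. Being transcribed together doesn't oblige RNA segments to accumulate together. They can part company under stress, probably through internal promoters, early termination or unequal decay, though the cause isn't established.

Here the first synthesis gene would be answering for nine others. In a nitrogen-starved cyanobacterium, backbone genes can fall while tailoring and transport genes rise and others show no change. The evidence is too thin to say how often, so I can't predict our pattern. But if my marker fell I might announce a general shutdown, and if it stayed flat I might miss a real response. More replicates would only make me surer about that one gene.

So I'll take the first design, because co-transcription doesn't make any gene a readout for the pathway. I'll put an amplicon inside each gene and sample at the same hour on days 0, 1, 2 and 4, and again after restoring nitrate. The same samples will give sunscreen per cell and bleaching, which may trail the transcripts by about a day. I'll plot each gene with its confidence intervals and test the interactions involving gene and treatment. Unless the genes agree, I'll report them individually and say which follow the product.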